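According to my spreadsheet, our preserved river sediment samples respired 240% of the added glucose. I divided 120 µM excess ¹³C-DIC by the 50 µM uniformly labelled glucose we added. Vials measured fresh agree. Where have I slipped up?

You divided moles of carbon by moles of glucose. Uniformly labelled glucose has six labelled carbons, so 50 µM supplies 300 µM of ¹³C, and 120 divided by 300 gives 40% respired.

That is a perfectly plausible figure for river sediment, and the agreement with fresh vials suggests your preservation is fine. Add a column for labelled carbons per molecule and include it in the denominator wherever you copied that formula.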